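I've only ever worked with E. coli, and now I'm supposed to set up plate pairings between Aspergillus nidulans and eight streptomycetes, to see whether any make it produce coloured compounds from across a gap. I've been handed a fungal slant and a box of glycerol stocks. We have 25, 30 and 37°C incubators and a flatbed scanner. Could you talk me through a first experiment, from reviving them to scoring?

Feed each partner from its own plug in nutrient-free agar. Even minimal medium grows the fungus densely enough to hide induction, possibly because each cell gets less inducer.

Streak the streptomycetes on soya flour mannitol agar at 30°C for 7 to 10 days, until powdery. Grow the fungus on glucose minimal medium at 37°C for three days, checking whether it needs supplements. Harvest spores in 0.05% Tween 80, handling the fungus separately in a biosafety cabinet because its spores drift.

Pour agar containing only 0.52 g KCl, 0.815 g KH₂PO₄ and 1.045 g K₂HPO₄ per litre. Cut two 15 mm wells, initially 2 cm apart. Fill one with M79 or ISP2 agar and spot 1 µL of streptomycete spores (5 × 10⁸/mL). Fill the other with minimal agar (1% glucose, 10 mM nitrate, any supplements) and spot 1 µL of fungal spores (5 × 10⁶/mL). Incubate triplicates at 30°C, including each organism alone.

Scan the undersides daily for a week with fixed settings, scoring colour from 0 to 3 while a gap remains. Look for extra colour in the thin mycelium facing the bacterium, since both can make pigments alone. Repeat any hits, and if there are none, try 1 cm.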